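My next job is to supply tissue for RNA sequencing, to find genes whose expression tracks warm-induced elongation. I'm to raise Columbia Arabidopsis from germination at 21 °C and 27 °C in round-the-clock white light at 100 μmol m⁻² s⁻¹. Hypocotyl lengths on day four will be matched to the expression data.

I should dim to 10 μmol m⁻² s⁻¹, checking it against 100 at both temperatures before making libraries. That should raise the elongation response from roughly 20% to 150%. Otherwise I'd be sequencing seedlings that barely show the growth we want to explain.

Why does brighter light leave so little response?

The blue-light receptor CRY1 accounts for much of the suppression in young seedlings under constant light. Four cool days beforehand also permit strong elongation at 100, though whether through age or temperature history is unknown. I need four-day-old tissue, so I'll harvest at 10 once the pilot confirms it.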